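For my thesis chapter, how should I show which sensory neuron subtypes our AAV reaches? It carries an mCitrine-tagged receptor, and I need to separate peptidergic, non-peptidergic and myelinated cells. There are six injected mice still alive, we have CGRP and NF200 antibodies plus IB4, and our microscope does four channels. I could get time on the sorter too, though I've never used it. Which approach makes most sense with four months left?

I'd use DRG sections, detect mCitrine mRNA by RNAscope and immunostain the subtypes. Tagged receptors can be too faint to count in DRG even with anti-GFP, though this varies by construct. Skip the sorter. Dissociation loses large neurons and disturbs markers, and learning to sort could use up your mice, whereas histology should take about two months.

- Before culling, get the kit, control probes and an eGFP probe, confirming it matches your mCitrine sequence.
- Once expression has had three to four weeks, perfuse with 4% PFA. Working RNase-free, collect the relevant ganglia, postfix for two hours, cryoprotect in 30% sucrose and cut at 12 to 14 µm.
- Put the probe in the 488 channel, NF200 (myelinated) in 405, CGRP (peptidergic) in 568 and IB4 (non-peptidergic) in 647. Use different antibody hosts, and include calcium in the IB4 buffer.
- Pilot on one mouse, checking that the markers survive the protease, with single stains for bleed-through. Try anti-GFP on neighbouring sections, with uninjected tissue as its control, and rely on it only if positives are clear and agree with RNAscope.
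- Count neurons with a visible nuclear profile in four or five well-spaced sections per ganglion, aiming for at least 100 positive cells per mouse. Set the threshold at the negative-control probe's mean plus two standard deviations.

Report both the percentage of each subtype labelled and the percentage of labelled cells in each subtype, with each mouse as one data point. Score overlaps separately, because some CGRP neurons are also NF200-positive. Remember that mRNA doesn't prove functional receptor.

If the 405 channel is weak or you want NeuN for total counts, split the panel across adjacent sections. Collect the spinal cords too, since labelled terminals in the dorsal horn, if visible, make a good supporting figure.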